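Cytokeratin staining is meant to find rare tumour cells in blood. Directly labelled antibodies, validated on cells rich in this protein, miss most cells that carry little, although brighter indirect staining recovers many. A test tuned on strong responders can thus turn "less" into "none".

**Exercise**

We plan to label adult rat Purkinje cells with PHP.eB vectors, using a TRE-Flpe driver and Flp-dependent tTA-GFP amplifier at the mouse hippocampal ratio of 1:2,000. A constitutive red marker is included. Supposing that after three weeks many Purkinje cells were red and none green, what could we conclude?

**Solution**

Only that they were infected. The test's strength was set on other, highly responsive cells, so a weaker response could pass unseen. Hippocampal neurons resemble the bright tumour cells, and Purkinje cells may resemble the dim ones. Declaring the system inactive in rats would be premature. Brighter staining is not the remedy here, however, because the amplifier probably never switched on.

Mouse Purkinje cells need about 1:30, which is 30–300 times the hippocampal driver dose. The rat requirement must be measured. Try 1:300, 1:30 and 1:10, alongside a driver-free control that should stay dark in green. Keep the amplifier at 60% throughout, because activation depends nonlinearly on genomes per cell, and count green cells among red ones.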